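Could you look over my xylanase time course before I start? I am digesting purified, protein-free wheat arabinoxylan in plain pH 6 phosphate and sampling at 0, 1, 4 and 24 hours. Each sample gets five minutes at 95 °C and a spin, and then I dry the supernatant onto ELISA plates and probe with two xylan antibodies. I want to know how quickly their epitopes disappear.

Your heat stop is suitable. Heating causes trouble in the liquid from un-pretreated plant biomass, where it can remove much of the arabinogalactan and rhamnogalacturonan-I signal, probably by precipitating proteins to which those glycans are attached. Your substrate is a purified xylan with no protein attached, and you are reading only xylan epitopes, so that route to loss is absent. Inactivating the enzyme also keeps it from working while the plates dry, which matters in a time course.

1. Set up replicate digests, substrate-only controls and enzyme-only blanks.
2. At each time point, heat the samples at 95 °C for five minutes, cool them and spin as planned.
3. Choose a dilution that puts the undigested control within the assay's responsive range, and coat every sample at that dilution.
4. Subtract the blanks, and plot each antibody's signal as a fraction of the matching substrate-only control.
5. Measure reducing sugars in spare aliquots to confirm hydrolysis.

Expect the ELISA signal to fall as reducing sugars rise. Short fragments do not stick to the wells, so the decline reflects both shorter chains and destroyed epitopes.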